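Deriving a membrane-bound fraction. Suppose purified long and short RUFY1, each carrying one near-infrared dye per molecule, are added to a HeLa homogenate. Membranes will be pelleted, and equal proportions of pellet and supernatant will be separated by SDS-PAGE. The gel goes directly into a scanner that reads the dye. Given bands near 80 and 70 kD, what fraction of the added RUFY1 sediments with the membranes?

A band's intensity counts whatever generates signal at that position. On HeLa immunoblots, sc-398740 generates a non-specific 70 kD band, so only the 80 kD long isoform is quantified. Here the signal comes from dye attached to RUFY1 beforehand, with no antibody involved, so both bands count.

With one dye per molecule, intensity is I = kN, where N is the number of molecules and k is the signal per molecule. Thus I₈₀ + I₇₀ = k(N_long + N_short). Sum both bands in the pellet to get P and in the supernatant to get S. Since k cancels, report P/(P + S).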